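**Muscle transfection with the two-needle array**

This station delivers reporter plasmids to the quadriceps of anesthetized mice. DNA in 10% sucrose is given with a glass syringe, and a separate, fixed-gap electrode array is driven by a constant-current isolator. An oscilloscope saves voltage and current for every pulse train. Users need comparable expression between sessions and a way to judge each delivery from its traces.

Each voltage trace arises as the isolator adjusts its output to the muscle's conductance at that instant, following V = I/G. Sucrose lowers G and so raises the field, but only briefly.

1. Record a baseline in uninjected muscle with this array and your pulse settings, because conductance depends on geometry.
2. Arm the isolator and oscilloscope, allowing twice the baseline voltage so that the full current can flow.
3. Seat the array first and inject between its needles. Positioning it afterward wastes time.
4. **Trigger as soon as the syringe is empty, and log the interval.** Even a generous bolus loses close to half its effect on conductance in a minute, and none remains at five. Pausing a minute for the DNA to spread may halve expression.
5. Divide baseline conductance by pulse conductance to estimate the relative field. Unless the ratio exceeds one, assume no benefit and look for delay, misplacement or leakage.
6. When commissioning the array, measure conductance and expression after zero, one and five minutes in separate muscles. Evidence for these timings is sparse, and wider electrode gaps may behave differently.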